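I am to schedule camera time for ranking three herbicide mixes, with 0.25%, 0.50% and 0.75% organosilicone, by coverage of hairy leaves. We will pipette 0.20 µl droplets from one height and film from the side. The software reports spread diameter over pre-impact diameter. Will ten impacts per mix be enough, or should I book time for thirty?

Before counting replicates, I should ask what they would converge on. The score is a quotient, and its lower half is measured afresh for each treatment. If treatment shifts that half, repetition just makes me surer of a wrong answer. Lipid researchers meet this when they divide a signalling lipid by its precursor. Depleting the enzymes that make the signal can, for unknown reasons, lower the precursor too, hiding a real loss however well the replicates agree.

My equivalent is the droplet's width in flight. Pipetted surfactant droplets can hold bubbles, and the limited evidence says that stronger mixes hold them more often. A droplet that is one-quarter air loses 9% of its score for the same footprint. Thirty impacts could put the best mix last, with convincing error bars.

So the replicate count has to rest on wetted area at equal liquid volume. I'll book a pilot first, check its frames for bubbles, and estimate each settled footprint as πD²/4 at a fixed time. The scatter in those areas will set the main run, with spare impacts so that I can repeat the ranking on bubble-free droplets. Any dimensionless score will use 0.726 mm, the diameter of 0.20 µl of liquid.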